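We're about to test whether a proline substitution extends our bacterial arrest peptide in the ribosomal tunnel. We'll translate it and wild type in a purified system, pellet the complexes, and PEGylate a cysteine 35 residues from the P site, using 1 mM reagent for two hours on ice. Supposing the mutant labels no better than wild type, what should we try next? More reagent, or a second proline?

Before either, consider that you're asking one number to report one property, when the substitution could move that number by another route. In such cases, a group's score may mostly reflect the trait nobody meant to measure. Psychologists meet this when they count choices of the poorer option as exploration: after rewards switch, people with strong habits keep picking their old favourite and are scored as adventurous.

Your other route is a change in how far exposed cysteines can be labelled. In this peptide, residue 35 lies outside the tunnel even in compact chains. Wild type levels off there at 40–50%, and extended variants around 25%. Shielding by external structure is an untested explanation. A proline that works perfectly could thus seem to do nothing, or to tighten the chain, and you would discard a good mutant.

What I'd try next is moving the cysteine, because compaction shows in where labelling drops relative to each construct's own plateau. Keep your reaction conditions and test 20, 25, 30, 35, 40 and 45 in both backgrounds. Calculate shifted over total, divide by that background's plateau, and locate the halfway crossing. Watch 25 and 30 especially. At 30, wild type should be down to about a quarter of its plateau, while an extended mutant should remain close to its own.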